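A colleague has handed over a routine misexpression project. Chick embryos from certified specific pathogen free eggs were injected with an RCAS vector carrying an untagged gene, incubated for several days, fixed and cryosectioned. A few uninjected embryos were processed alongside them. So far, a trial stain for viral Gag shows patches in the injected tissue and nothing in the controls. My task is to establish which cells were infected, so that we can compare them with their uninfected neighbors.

Everything here depends on the marker belonging only to the vector, and Gag does not. Nearly all chickens carry endogenous proviruses, some of which make Gag, and certification does not exclude them. Expression is common, varies among flockmates and can look just like infected clones. Clean controls therefore say little about the embryo beside them. Nor would a clean opposite side exclude a local patch. Adding p27 to p19 is useless because they are co-expressed, and genomic PCR would be positive in almost every embryo.

The gp85 envelope does separate the two sources, so I will map that.

1. I will look up the vector's subgroup. Common vectors are A to D, whereas the endogenous loci are E. A subgroup E vector could not be distinguished this way.
2. I will incubate paraformaldehyde-fixed cryosections overnight at 4°C with chicken antiserum specific to that subgroup, starting at 1:5000 for anti-A, and detect it with fluorescent anti-chicken IgY.
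3. Published validation is lacking for the anti-A reagent, so I will titrate on known infected and uninjected tissue. A secondary-only slide will reveal binding to the embryo's own IgY.
4. I will look for my best specificity control by staining about every fifth section of uninjected embryos for Gag. Any positive patch should be envelope-negative. If a fraction p of embryos is positive, n embryos miss it with probability (1−p)^n, so at one-third prevalence four miss it 20% of the time and eight miss it 4%.
5. If no suitable antiserum is available, I will use in situ hybridization against the subgroup-specific regions of gp85.
6. I will score infection from the envelope signal and check transgene expression separately.

For our next construct, I will suggest a tag or fluorescent reporter, keeping the insert below about 2.5 kb.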